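When does a dark cell mean that nothing is there? In sparse labelling of mouse neurons, a dilute driver vector switches on a fluorescent one. A dilution that works in the hippocampus can leave cerebellar Purkinje cells dark although they have taken up vector, probably because cell types need different amounts of driver to trip the switch.

Tumour cells in blood can also stay dark. One-step antibody staining for cytokeratin finds those that make plenty, but overlooks most that make little. Many of these appear when a protocol using fluorescent secondary antibodies boosts the signal.

In each case, settings borrowed from a ready responder record a reluctant one as absent.

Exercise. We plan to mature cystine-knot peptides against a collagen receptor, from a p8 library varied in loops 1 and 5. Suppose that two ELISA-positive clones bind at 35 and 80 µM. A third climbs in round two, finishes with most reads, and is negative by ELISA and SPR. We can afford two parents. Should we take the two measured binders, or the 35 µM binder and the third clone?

Solution. The binding assays correspond to the dilute driver and the one-step stain, and the third clone may be the dark cell. Its enrichment is separate evidence, since successive rounds of multivalent capture can probably retain binders too weak to measure. The first option risks losing the parent with most room to improve. The match is imperfect, however, because phage can also become abundant by growing quickly, and the evidence for such rescues is slim.

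Choose the second option, recording the third clone's binding as unconfirmed. Titrate its phage and try competition with the 35 µM peptide, where inhibition would suggest overlapping sites. Replace each non-cysteine residue in turn with NNK, pan the pool twice and sequence, abandoning the clone if omitting receptor changes nothing. Next, keep loops 1 and 5 fixed and randomise the untouched loops in separate p8 libraries. Move roughly ten improved clones to p3, and retain those with ELISA signals above twice background.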